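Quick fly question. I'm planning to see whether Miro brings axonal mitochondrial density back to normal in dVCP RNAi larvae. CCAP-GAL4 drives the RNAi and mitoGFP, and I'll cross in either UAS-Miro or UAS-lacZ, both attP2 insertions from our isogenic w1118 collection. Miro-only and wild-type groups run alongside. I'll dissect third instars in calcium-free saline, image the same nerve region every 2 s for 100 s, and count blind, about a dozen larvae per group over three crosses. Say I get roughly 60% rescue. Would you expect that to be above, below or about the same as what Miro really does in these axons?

The rescue estimate is the density gained with Miro over lacZ in RNAi larvae, divided by the gap between RNAi plus lacZ and wild type. It would be inflated if introducing Miro weakened the knockdown phenotype for some unrelated reason.

Genetic background is one candidate, since a new chromosome can bring modifiers with it. Here, however, Miro and lacZ occupy the same attP2 site and come from the same isogenic collection. Background and insertion effects therefore enter both groups alike. A residual difference would have to erase more than half the deficit to mimic this result, which is implausible for such closely matched stocks.

An additional UAS construct could also compete for GAL4, reducing expression of the hairpin or mitoGFP. That would matter if the comparison were with RNAi alone, but UAS-lacZ supplies the same extra load. Any dilution should be similar in the two groups and cannot reasonably explain their difference.

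Miro might also raise density regardless of dVCP, by promoting transport into the axon. This would still be a real effect of Miro, so it bears on the mechanism without biasing the measured recovery. The Miro-only group addresses it directly: a similar gain over wild type would suggest additive effects, while a gain mainly in the knockdown would support a more specific interaction.

The measured rescue should be about the same as Miro's real effect under these expression conditions, with no good reason to expect a bias in either direction. A dozen larvae per group will leave the exact percentage fairly loose, but roughly 60%, calculated against the lacZ group, should be read as a real, partial restoration of mitochondrial density.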